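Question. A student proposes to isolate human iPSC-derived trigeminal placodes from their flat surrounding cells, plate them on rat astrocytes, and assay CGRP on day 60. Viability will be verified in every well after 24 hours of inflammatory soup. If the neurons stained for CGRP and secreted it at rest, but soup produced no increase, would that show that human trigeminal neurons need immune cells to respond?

Model answer. Toxicity is the obvious concern, but the viability check would reveal it. The weakness lies in exchanging the cells' native neighbours for substitutes. A replacement may supply only part of what developing cells need, restoring a marker without restoring the behaviour associated with it.

Isolated placodes lose CGRP, probably because the flat cells provide a still unknown fate signal. Rat astrocytes bring back expression and basal secretion, but not soup-evoked release. The proposed result is thus expected from the preparation alone, and the student would be wrong to infer a requirement for immune cells.

The original flat cells should be retained, since cultures replated whole respond to soup with no immune cells added. Around day 15, dissociate the entire dish with Accutase. Plate 200,000 total cells/cm² on Matrigel in maturation medium with 2 µM forskolin, grow to at least day 55, and compare soup with vehicle at equal forskolin concentrations.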